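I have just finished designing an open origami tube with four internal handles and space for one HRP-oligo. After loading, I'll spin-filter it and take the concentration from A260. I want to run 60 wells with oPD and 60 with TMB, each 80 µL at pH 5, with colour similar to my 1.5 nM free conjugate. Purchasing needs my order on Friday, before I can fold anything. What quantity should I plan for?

Your A260 reading will come from every tube, while colour will come only from those holding working enzyme, which confinement might also slow. Even with four handles, activity per tube can be around fivefold below free conjugate with oPD, and further below with TMB. Extra substrate is unlikely to compensate.

For Friday, a cautious allowance is 7.5 nM for oPD (36 pmol) and 15–30 nM for TMB (72–144 pmol), the latter being an unmeasured guess. Add pilots and repeats, and divide by expected filter recovery.

Do not adopt those as assay concentrations. Experience differs among labs for unresolved reasons, and highly loaded closed cages can even raise turnover almost tenfold with ABTS at pH 7.5.

Once you have tubes, titrate independent loadings from 0.15 to 60 nM against 1.5 nM conjugate mixed with handle-free tubes. Include a mock-loaded, filtered handle-free control to detect carryover. For each substrate, divide the blank-corrected initial slope per nM of tubes by that of conjugate. Divide 1.5 nM by this ratio, and verify the colour at your reading time.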